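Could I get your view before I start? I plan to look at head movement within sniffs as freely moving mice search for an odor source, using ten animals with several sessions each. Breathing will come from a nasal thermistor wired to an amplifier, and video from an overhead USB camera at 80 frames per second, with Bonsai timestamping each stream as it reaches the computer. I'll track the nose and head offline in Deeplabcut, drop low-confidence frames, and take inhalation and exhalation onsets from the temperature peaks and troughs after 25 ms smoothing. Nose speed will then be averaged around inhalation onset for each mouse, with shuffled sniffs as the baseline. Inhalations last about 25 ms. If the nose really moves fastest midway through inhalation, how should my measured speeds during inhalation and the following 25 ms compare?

What catches my eye is that Bonsai stamps each stream on arrival. That tells you when a frame reached the computer, after exposure, readout, USB transfer and buffering. Those steps can take roughly a few tens of milliseconds, and the amplifier has its own, different delay.

For slow behavior I wouldn't mind, but your whole inhalation is 25 ms, just two frames. A true mid-inhalation peak sits about 12.5 ms after onset, so a net video lag of little more than one frame pushes it into the next window. With a 25 ms lag, it would appear at about 37.5 ms, and you would conclude that the nose moves fastest after inhalation. Thermistor lag and amplifier buffering push the other way, but there's no reason they should cancel exactly.

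Would averaging rescue it? It reduces jitter, but all ten mice share the same offset. Shuffling won't expose it either, because a shifted peak still beats the shuffled baseline.

So speed should be higher during inhalation if the streams are aligned, but as planned you could get equal speeds or the reverse. Before starting, record the camera's exposure pulses on the amplifier, or flash an LED in view while recording its drive voltage there, and align to that. Also measure the thermistor's lag against a fast pressure sensor, and use centered smoothing and speed estimates so the analysis adds no further delay.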